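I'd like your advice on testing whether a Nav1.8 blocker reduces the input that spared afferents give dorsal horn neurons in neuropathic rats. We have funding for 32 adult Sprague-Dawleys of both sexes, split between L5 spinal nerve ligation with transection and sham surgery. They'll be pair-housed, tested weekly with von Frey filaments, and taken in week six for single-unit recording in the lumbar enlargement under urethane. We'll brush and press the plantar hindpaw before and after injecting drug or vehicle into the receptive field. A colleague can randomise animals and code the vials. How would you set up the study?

Your interpretation depends on everything that reaches the cord from the paw travelling through uninjured axons, chiefly in L4. That is reasonable just after surgery, but less secure by week six. The L5 nerve is cut distal to its ganglion, so many of its neurons survive with their central connections intact. Their axons can sprout around the ligature, enter the distal stump and grow down the sciatic nerve. At a few millimetres a day, some could reach plantar skin before you record.

I can't say how much reinnervation you would get, but the risk goes directly to your question. Regenerated endings would meet the same brush and the same drug, and a dorsal horn recording could not distinguish them from spared ones. Weekly von Frey thresholds would not separate them either, and finding the ligature in place would not exclude fine bridges through the scar.

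The drug could also travel, reaching the ganglia through the circulation. That seems a smaller concern with a low local dose and prompt recording, and Nav1.8 is largely confined to sensory neurons, so direct suppression of the recorded cell is unlikely. Vehicle injections cover swelling, needle injury and drift under urethane. Studying one unit with one injection per rat avoids carryover.

I would randomise eight rats, four of each sex, to each combination of surgery and treatment, keep the vials coded, and compare the drug-versus-vehicle change in pressure-evoked firing between ligated and sham rats, with brush secondary. The one change is to cut the L5 dorsal root during the recording laminectomy in every animal, shams included, confirming its identity at dissection. Allow about an hour for activity to settle, then find units in L4 and take baselines. This also removes ongoing L5 drive and may reduce sensitisation somewhat, but the responses you measure can then be attributed to spared afferents.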